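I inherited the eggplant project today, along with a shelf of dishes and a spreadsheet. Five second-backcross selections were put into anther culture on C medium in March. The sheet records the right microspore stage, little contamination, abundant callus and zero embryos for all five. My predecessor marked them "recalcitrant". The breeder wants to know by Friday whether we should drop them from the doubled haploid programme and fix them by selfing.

A sheet like this arises when healthy, well-staged anthers meet a medium that sends their genotype towards callus. C medium, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin, does that to some eggplants. All five zeros share that medium, so I cannot blame the plants yet, and replating on it would teach me little.

I will ask for about six weeks to try an auxin-free alternative that can give embryos directly. It contains 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Its record is limited to one family, so each selection gets three replicates of 15 anthers on it and the same on C.

First I need young plants and a microscope session to match anther length to vacuolate microspores, probably around 5.5–6 mm. Buds will spend 24 hours at 4 °C before surface sterilisation. I will set anthers concave side down, leave them eight days at 35 °C without light, and continue at 25 °C under diffuse light for 16 hours a day.

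Following induction, they go onto fresh R medium every 15 days (4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin, 8 g/L agar). Anything reaching the cotyledonary stage goes onto my alternative medium with the zeatin riboside omitted.

My sheet needs separate callus and embryo columns. I will watch for globular structures in the first week, section some, and look for torpedo and cotyledonary forms by a month. Callus on the filament stump is donor tissue and does not count. Regenerants need flow cytometry plus markers for which the donor is heterozygous, with doubled haploids retaining less than about 5% heterozygosity.

If embryos come, I will divide our target by normal embryos per plated anther to get the workload, remembering that fewer than half may become established plants. Friday's answer is to keep all five until then.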